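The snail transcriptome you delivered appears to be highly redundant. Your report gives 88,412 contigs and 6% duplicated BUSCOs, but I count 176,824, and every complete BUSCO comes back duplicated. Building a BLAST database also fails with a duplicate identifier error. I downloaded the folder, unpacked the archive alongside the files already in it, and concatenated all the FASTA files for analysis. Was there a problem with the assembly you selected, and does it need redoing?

The assembly shouldn't need redoing: your combined file almost certainly contains it twice. Your count of 176,824 is exactly double 88,412, and two copies would also explain the repeated identifiers and every complete BUSCO being duplicated. Most likely, the archive held a copy of the FASTA already in the folder, and concatenating picked up both.

Unpack the archive into an empty directory and use the assembly FASTA on its own. Running grep -c '^>' on that file should give 88,412. The BLAST database should then build, and BUSCO duplication should return to about 6% with the same lineage and settings.

Repeat any mapping or quantification done against the combined file with a fresh index, because reads will have matched both copies equally well.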